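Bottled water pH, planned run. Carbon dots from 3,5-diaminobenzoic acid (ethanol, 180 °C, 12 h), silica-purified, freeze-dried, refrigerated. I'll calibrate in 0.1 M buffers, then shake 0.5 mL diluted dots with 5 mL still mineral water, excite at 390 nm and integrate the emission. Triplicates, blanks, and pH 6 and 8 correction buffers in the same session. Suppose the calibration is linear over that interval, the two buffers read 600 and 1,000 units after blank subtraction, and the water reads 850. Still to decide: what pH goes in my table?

Follow a dot from the fridge into the cuvette. Once redissolved and added to your water, its amino and carboxyl groups exchange protons almost instantly, so it keeps no memory of the stock's pH. Any brightness lost in storage is also lost in the correction buffers, provided they get the same stock. The dot could impose its own acidity, but dilute, purified dots should carry far fewer titratable groups than the roughly millimolar bicarbonate in typical mineral water. The 10% dilution barely changes the ratio of bicarbonate to carbon dioxide that sets the pH.

The dot does find itself among far fewer ions than in your 0.1 M buffers, and meets some calcium. That can shift its protonation a little. Here 20 intensity units correspond to 0.1 pH unit, and a bias of a tenth or a few tenths is plausible. This limits your precision, but nothing you describe suggests strong quenching or a substantially different pH.

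During shaking and waiting, carbon dioxide can leave the water, and the dot will faithfully follow the rising pH. Losing a fifth of the dissolved gas adds about 0.1 unit, and losing half adds 0.3. The larger loss needs thorough shaking with plenty of air or a long open wait. With a freshly opened still water, brief mixing in a nearly full capped tube and a prompt reading, the dot should still be seeing essentially the bottle's pH.

Your reading lies within the linear interval, so the calculation is 6 + 2 × (850 − 600)/(1,000 − 600) = 7.25, assuming the 850 is also blank-subtracted. Put pH 7.3 in the table, labelled as a fluorescence estimate against 0.1 M buffers, and keep 7.25 for any further calculation.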